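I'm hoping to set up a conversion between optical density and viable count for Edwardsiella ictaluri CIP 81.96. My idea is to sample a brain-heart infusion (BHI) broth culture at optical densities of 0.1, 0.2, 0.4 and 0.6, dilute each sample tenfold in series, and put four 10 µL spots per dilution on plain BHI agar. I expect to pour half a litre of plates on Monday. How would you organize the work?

Spots of CIP 81.96 on plain BHI agar grow into patches instead of individual colonies, so your present plan would give you absorbance readings with no counts to match. Bovine liver catalase in the agar, at 100 U/mL, makes the spots countable.

Your half litre needs 50,000 units, which is 20 mg if the powder is rated at 2,500 U/mg. Dissolve it fresh on Monday, filter-sterilize it, and swirl it into the autoclaved agar at 45–50 °C. Pour at once and keep the plates in a dark refrigerator. Leave your broth recipe as it is.

At each target density, take the reading and immediately dilute and spot that same sample. Give the plates a night at 30 °C, count them, and check for latecomers at 48 hours. Average the four spots at a well-separated dilution, then multiply by the dilution factor and by 100 to get colony-forming units per millilitre.

Complete recovery of live cells on these plates is unproven, so label the axis in colony-forming units. Plot those values against optical density and use the linear portion as your conversion.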